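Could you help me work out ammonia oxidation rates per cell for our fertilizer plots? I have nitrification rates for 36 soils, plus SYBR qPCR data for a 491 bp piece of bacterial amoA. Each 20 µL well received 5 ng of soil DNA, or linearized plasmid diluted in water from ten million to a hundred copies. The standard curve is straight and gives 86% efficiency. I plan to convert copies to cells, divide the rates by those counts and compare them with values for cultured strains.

Secure the counts first, because a threefold overcount makes every cell look a third as active. Your standards contain almost no DNA, and with long amplicons such wells can amplify less efficiently than soil extracts. They cross the threshold late, inflating your estimates, sometimes severalfold, despite a respectable standard curve.

1. Export fluorescence without baseline subtraction, normalized to ROX if used. In LinRegPCR, estimate baselines and fit log10 fluorescence against four to six exponential cycles per well. Percent efficiency is 100 × (10^slope − 1).
2. If standards lag, rerun with pUC19, checked for primer sites, at 0.05 ng/µL final. Put it in the master mix shared by standards, soils and blanks.
3. Support for this fix comes from one laboratory and varies by mix, so pilot 0, 0.025, 0.05 and 0.1 ng/µL. Keep the lowest dose that makes efficiencies agree within 70–110%.
4. Confirm negative blanks and unchanged melt peaks, and test inhibition separately.

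Then convert the new counts to copies per gram, divide by amoA copies per cell, and calculate your rates.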